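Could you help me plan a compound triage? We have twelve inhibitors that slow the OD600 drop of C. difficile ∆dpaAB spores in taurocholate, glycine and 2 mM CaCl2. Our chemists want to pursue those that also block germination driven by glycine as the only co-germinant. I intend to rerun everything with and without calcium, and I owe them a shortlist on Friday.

Your shortlist depends on a minus-calcium arm in which spores can still germinate. Make it from untreated buffer, 0.2% taurocholate and 50 mM glycine, leaving out only the CaCl2. Calcium signals at roughly millimolar levels, but a few micromolar appear necessary for germination itself. EGTA could therefore flatten even your vehicle wells, leaving nothing to rank. Chelex might do likewise, though that is untested.

First confirm that the vehicle wells respond. Expect only a 10–15% fall in an hour, so include ∆cspC spores to account for settling. Score each compound against vehicle in the same arm, and check borderline calls by pro-SleC cleavage.

Investigate depletion in compound-free wells. Run EGTA from 0 to 50 µM, with several points between 2 and 10 µM. At the lowest dose that largely stops germination, compare no addition, EGTA, equimolar CaCl2, and the pair. Recovery without stimulation by calcium alone supports a distinct trace need, probably for a cofactor.

Tell the chemists that the shortlisted compounds inhibit "with no added calcium." Their targets remain open.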